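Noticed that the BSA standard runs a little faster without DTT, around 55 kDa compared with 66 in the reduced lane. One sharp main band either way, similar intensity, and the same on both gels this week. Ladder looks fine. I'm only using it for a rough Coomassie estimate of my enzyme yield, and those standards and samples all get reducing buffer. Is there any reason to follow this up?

No, that's normal for BSA. It has 17 internal disulfide bonds that keep it partly compact in SDS, so it runs faster without DTT, typically around the 55 kDa you're seeing. Reduction lets the chain unfold fully and run at 66 kDa.

Since your standards and samples all get reducing buffer, the shift has no bearing on your yield estimate. Carry on as you are, using a few BSA loads that bracket your enzyme band on the same gel, such as 0.25, 0.5, 1 and 2 micrograms.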